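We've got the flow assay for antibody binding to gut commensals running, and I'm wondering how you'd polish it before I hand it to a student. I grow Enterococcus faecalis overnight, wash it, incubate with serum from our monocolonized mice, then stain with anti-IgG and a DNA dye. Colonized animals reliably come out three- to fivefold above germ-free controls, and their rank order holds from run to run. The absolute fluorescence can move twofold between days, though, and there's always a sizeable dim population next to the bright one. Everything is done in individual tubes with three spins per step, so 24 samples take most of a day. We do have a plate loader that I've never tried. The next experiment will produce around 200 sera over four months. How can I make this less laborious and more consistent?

I'd move to 96-well plates and one frozen batch of bacteria, since fresh overnight cultures are probably your main source of drift. Grow one large culture, wash, and freeze single-use aliquots in PBS with 15% glycerol at −80°C.

Put about a million bacteria per V-bottom well in 50 µL of diluted, heat-inactivated serum, using filtered PBS with 1% BSA. Incubate for 30 to 60 minutes at 4°C, wash twice with 200 µL (3,000 to 4,000 g, five minutes, rotor permitting), stain for 30 minutes, and wash twice more. Fix, then add the DNA dye. Titrate a few sera first to choose two subsaturating dilutions.

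Include a pooled positive dilution series, germ-free serum and a secondary-only control on every plate, and report units relative to the pool. Keep one secondary lot and check cytometer settings with beads.

The dim population may be debris, differing chain lengths or real antigen variation. Gate on DNA-positive events and compare scatter. If it persists at matched size and DNA signal, it's probably biological, so report percent bright alongside overall geometric mean fluorescence.

Try the loader with mixing on, alternating positive and buffer wells to check carryover. Then have the student repeat 24 known sera to confirm that rank order holds. Finally, bank the study sera and run them together over a few days, keeping each mouse's bleeds on one plate.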